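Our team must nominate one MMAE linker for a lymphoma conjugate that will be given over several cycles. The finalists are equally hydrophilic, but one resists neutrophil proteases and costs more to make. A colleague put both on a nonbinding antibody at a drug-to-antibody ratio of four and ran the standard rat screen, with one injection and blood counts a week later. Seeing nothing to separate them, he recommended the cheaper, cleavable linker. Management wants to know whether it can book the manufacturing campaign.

Hold the booking until the finalists have been compared over four weekly doses. His recommendation assumes equal marrow safety across cycles, yet the screen mainly captures acute injury, which seems to follow hydrophobicity. Any benefit of protease resistance is likely to emerge later, as damage from the cleavable linker adds up.

After verifying comparable plasma binding and antibody exposure, give groups of five or six rats vehicle or either conjugate, 10 mg/kg intravenously, on days 1, 8, 15 and 22. Obtain predose neutrophil and reticulocyte counts on days 8 and 22. Finish on day 29 with another count and myeloid and erythroid grading of sternal and femoral marrow. Skip interim necropsies to contain the cost.

Base the nomination on days 22 to 29. Greater late depletion with the cleavable linker would argue for paying for resistance, while continued similarity would make price a more defensible tiebreaker. Support for this delayed pattern is still slim, so check it against the early counts. Toxicity mediated by the lymphoma target needs its own assessment.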